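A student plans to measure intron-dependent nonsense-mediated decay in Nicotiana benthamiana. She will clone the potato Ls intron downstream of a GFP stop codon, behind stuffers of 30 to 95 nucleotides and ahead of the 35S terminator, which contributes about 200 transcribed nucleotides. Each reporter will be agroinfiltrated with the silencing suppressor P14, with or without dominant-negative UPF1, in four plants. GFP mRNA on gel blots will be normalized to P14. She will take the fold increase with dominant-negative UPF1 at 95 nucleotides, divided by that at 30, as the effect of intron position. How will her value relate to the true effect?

I start with what the ratio compares. An intron 30 nucleotides after the stop should trigger little decay, because the terminating ribosome would displace the exon junction complex. At 95 nucleotides, the complex should survive and promote decay. Dividing the two responses cancels shared effects of dominant-negative UPF1, including any effect on the P14 normalizer.

My main question is whether the stuffer contributes by lengthening the 3′ UTR, since plants also degrade transcripts with long UTRs. The intron is spliced out, so the mature UTRs are about 230 and 295 nucleotides. Length-dependent decay is graded and becomes appreciable at roughly 300 to 350 nucleotides, with strong effects on considerably longer UTRs. To explain a severalfold difference, those extra 65 nucleotides would have to cause severalfold destabilization by themselves. That seems unlikely in this range, where I would expect roughly no change to a few tens of percent. Matched intronless reporters could measure that small contribution.

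I also wonder about incomplete UPF1 inhibition, which would compress the ratio by leaving the sensitive reporter partly unrescued. However, coinfiltration delivers both constructs to most of the same cells, so the contrast should remain clear, even if it falls short of complete rescue.

I therefore expect her value to be a reasonable approximation of the true effect of intron position, as measured by UPF1 inhibition. It should be clearly above one and mainly reflect moving the junction past the roughly 50-nucleotide boundary, with little inflation from UTR length. She can proceed as planned.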